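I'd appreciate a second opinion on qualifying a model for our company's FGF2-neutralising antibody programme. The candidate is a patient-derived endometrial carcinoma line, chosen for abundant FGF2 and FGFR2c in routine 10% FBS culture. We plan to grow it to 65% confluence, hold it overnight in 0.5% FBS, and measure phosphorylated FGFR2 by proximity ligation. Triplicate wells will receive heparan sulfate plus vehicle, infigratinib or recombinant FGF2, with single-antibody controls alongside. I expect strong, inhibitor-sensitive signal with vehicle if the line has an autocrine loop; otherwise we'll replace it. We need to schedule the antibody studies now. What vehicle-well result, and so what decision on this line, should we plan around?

The vehicle wells will report whatever FGF2 these cells have delivered to their own receptors by the time of fixation. Abundance was established in 10% serum, so I need to ask whether that supply survives a night in 0.5%.

FGF2 has no signal peptide. Much of it stays inside the cell, and the exported fraction largely clings to nearby heparan sulfate. Its expression also responds to serum and growth signalling. The medium change removes accumulated soluble ligand, leaving a subconfluent, increasingly quiet culture to replace it while phosphatases and receptor turnover erase the earlier signal. If FGFR signalling helps sustain FGF2 production, that decline reinforces itself. Starvation could therefore switch off the very loop being tested, although results differ between labs, and some FGF loops in other cell types persist without serum.

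Could matrix-bound FGF2 carry the cells through? Possibly, and added heparan sulfate helps ligand engage the receptor, but it cannot replace missing ligand. Receptor scarcity seems unlikely given how the line was selected, and recombinant FGF2 will reveal a failed assay. The single-antibody controls and infigratinib address background. None of these, however, distinguishes a line with no loop from one whose loop has run down overnight.

I would plan around weak vehicle signal, near the infigratinib level, with a clear response to recombinant FGF2. I think that is more likely than a strong basal signal, though my confidence is only moderate. I am much surer that such a result would not justify replacement.

So I would keep the line and schedule the antibody studies provisionally, with one addition to qualification: parallel wells maintained in 10% FBS, treated in their own conditioned medium with a validated FGF2-neutralising antibody, isotype control or infigratinib. Suppression by neutralisation would qualify the line under those conditions. I would replace it only if it shows no dependence on extracellular FGF2 there either.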